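A tall, narrow peak dominates the electrical spectrum of a degenerating mouse retina under urethane. It looks like the tissue's own rhythm, but the anaesthetic has slowed and sharpened it, by an unknown route.

In endothelial cells, an antibody used to reveal secreted protein holds it at the exit. Together with actin disruption, this promotes fusion between granules, probably by hindering membrane recovery. Both preparations are already treated before the intended experiment begins.

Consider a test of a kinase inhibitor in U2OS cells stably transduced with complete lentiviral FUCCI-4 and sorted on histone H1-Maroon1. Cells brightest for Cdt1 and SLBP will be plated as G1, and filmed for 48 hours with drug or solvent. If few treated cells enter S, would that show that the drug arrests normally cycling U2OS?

Both arms carry extra histone on their chromatin. Like urethane, it may move the baseline, since stable H1-Maroon1 can impair U2OS proliferation. Like the antibody, it might also magnify a drug's effect, although that is conjecture. A difference from solvent would establish an effect only in this altered line, and might overstate the arrest.

To support the wider claim, delete H1-Maroon1 before packaging, follow G1, S and G2 with the three remaining colours, and verify growth against parental cells. The starting population also needs correcting, as the brightest Cdt1/SLBP cells are often quiescent or senescent without any drug. Start both arms from Geminin-low cells with moderate SLBP and modest Cdt1.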